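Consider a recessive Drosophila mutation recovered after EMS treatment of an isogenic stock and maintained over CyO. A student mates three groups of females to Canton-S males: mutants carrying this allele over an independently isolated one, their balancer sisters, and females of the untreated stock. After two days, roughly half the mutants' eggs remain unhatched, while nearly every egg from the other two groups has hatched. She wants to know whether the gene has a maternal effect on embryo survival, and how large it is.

Compare the hatch rates directly, and report the mutant's shortfall as the size of the maternal effect.

Hatch counts become ambiguous when the inbred parental stock is itself subfertile. Its losses can then resemble the mutant's in number while differing in cause, and balancer sisters can look much healthier because recessive background defects are masked. In that situation, timed embryos must be staged and compared with and without the background arrests. Here, however, nearly all eggs from both parental females and balancer sisters hatch. There is no appreciable background loss to separate out, and either control gives the same answer.

The analysis proceeds as follows.

1. Complete the counts at 300 to 400 eggs per maternal genotype, scored after 48 hours at 25°C. Draw them from several independent groups of females, and keep a separate record for each group.

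2. Calculate each hatch rate as one minus the number of unhatched eggs divided by the number laid out.

3. Tabulate the two controls side by side, so that readers can see their agreement.

4. Compare genotypes by logistic regression of hatched and unhatched counts, allowing for variation among groups of females. Rank the three pairwise P values from smallest to largest and test them against 0.0167, 0.025 and 0.05. Stop when one fails.

5. State the difference between the mutant and each control in percentage points, with a confidence interval.

A clear deficit against both controls supports a maternal requirement for the gene. The fathers supply a wild-type copy to every embryo, which excludes ordinary recessive zygotic lethality, and the two independent alleles make an unrelated induced mutation an unlikely cause. An unhatched egg does not reveal whether fertilization or a later event failed, so microscopy may be a useful next project. It is not needed to establish this reduction in hatching.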